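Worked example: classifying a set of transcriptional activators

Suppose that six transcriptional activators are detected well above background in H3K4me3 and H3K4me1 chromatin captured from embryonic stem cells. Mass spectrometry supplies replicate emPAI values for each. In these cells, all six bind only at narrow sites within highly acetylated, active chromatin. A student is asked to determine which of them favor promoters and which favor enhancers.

These scores arise when proteins are carried down on fragments bearing the targeted mark, so they reflect everywhere a protein sits. For Polycomb proteins, which spread around repressed promoters low in both marks, the result can be a near tie and a false enhancer call. The six activators, however, are confined to narrow, active sites, where the marks distinguish the elements well. Apply the standard rule. Average the replicates, assign promoter preference when H3K4me3 recovers more and enhancer preference when H3K4me1 does, and give the ratio to show the strength of each preference.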